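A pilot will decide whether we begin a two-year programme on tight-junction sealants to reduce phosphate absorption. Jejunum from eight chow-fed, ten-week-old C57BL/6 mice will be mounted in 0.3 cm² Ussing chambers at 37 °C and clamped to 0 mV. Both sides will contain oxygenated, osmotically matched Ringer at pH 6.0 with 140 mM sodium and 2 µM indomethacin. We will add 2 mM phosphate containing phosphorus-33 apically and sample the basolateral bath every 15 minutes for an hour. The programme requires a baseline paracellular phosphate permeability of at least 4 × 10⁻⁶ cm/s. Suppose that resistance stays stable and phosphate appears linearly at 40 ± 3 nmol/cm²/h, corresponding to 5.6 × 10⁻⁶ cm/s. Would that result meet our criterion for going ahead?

The conversion is correct: 40 nmol/cm²/h at 2 mM gives about 5.6 × 10⁻⁶ cm/s. However, phosphorus-33 in the basolateral bath counts the same whether it passed between cells or through them, and the criterion concerns only the first route.

Progressive tissue damage is an unlikely source of the signal, given stable resistance and linear appearance. The voltage clamp removes the transepithelial electrical driving force, and matched osmolality limits solvent drag. None of these excludes transport through cells. Clamping leaves the apical membrane potential and inward sodium gradient intact, a carrier at steady state also gives linear flux, and resistance mainly reflects sodium and chloride movement. Indomethacin suppresses prostaglandin-driven secretion without blocking phosphate carriers.

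With 140 mM sodium and warm, oxygenated tissue, sodium-coupled uptake can operate. In mice, NaPi-IIb is concentrated in the ileum, and ordinary chow does not upregulate it as phosphate restriction would, so jejunal flux may well be mostly paracellular. Yet mostly is not enough. The threshold corresponds to about 29 nmol/cm²/h, so a cellular contribution above roughly 11 nmol/cm²/h, or 28% of the total, would mean failure. Nothing measured places it below that level. Nor does pH 6.0 guarantee it, since PiT carriers use the monovalent phosphate that predominates there.

The result therefore clearly falls short of demonstrating the criterion, although the true paracellular value could still pass. The decision should wait for one addition to the pilot: basolateral-to-apical flux in adjacent segments from the same mice, with the 2 mM phosphate gradient reversed and everything else unchanged. Passive junctional permeability should be equal in both directions at 0 mV, whereas carrier transport strongly favours absorption. The programme should go ahead if that reverse permeability also clears 4 × 10⁻⁶ cm/s, allowing for its uncertainty.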